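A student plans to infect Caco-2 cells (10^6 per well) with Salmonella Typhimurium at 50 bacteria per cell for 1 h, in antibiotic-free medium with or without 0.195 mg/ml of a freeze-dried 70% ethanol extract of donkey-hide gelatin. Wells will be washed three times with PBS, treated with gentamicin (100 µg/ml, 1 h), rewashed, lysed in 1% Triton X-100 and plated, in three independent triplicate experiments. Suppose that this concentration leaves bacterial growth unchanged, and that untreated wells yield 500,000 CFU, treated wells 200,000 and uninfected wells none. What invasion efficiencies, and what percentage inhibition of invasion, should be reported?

I'll start with the denominator. Fifty bacteria per cell on 10^6 cells gives 5 × 10^7 CFU per well. Invasion efficiency is the share of that inoculum recovered after gentamicin, and I take the stated counts as whole-well totals corrected for dilution.

Could the treated count fall without any reduction in entry? Growth inhibition is excluded, but the extract also touches the Caco-2 cells. If it detached them or let gentamicin through their membranes, internalised bacteria would be lost. To explain the whole difference, it would have to compromise about 60% of the infected cells after a one-hour exposure. That seems unlikely for 0.195 mg/ml of a gelatin-derived extract whose ethanol has been removed by drying. A look at the washed monolayers and a viability measurement would document this, but I have no particular reason to expect damage on that scale.

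I also wonder whether surviving extracellular bacteria could distort the counts. Three washes followed by an hour in 100 µg/ml gentamicin should leave a susceptible strain far below hundreds of thousands of CFU. The extract is washed out first, so it has little opportunity to interfere with the antibiotic, and rewashing limits gentamicin carryover into the lysate. The empty uninfected wells separately show that background contamination is not contributing.

So I would report invasion efficiencies of 1.0% for untreated wells (500,000 divided by 5 × 10^7) and 0.4% for treated wells (200,000 divided by 5 × 10^7). Treated invasion is 40% of the control, which is 60% inhibition of invasion at a concentration that leaves bacterial growth unchanged. The assay leaves open whether the extract acts on the bacteria or the host cells, and whether it affects attachment or the entry step itself.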